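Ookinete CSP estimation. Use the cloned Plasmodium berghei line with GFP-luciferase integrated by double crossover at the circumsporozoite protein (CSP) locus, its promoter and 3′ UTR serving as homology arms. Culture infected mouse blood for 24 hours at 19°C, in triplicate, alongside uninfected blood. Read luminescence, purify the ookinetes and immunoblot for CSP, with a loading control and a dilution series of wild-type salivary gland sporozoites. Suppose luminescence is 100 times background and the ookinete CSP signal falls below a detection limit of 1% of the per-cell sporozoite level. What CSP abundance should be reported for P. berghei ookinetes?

Let's draw the locus before looking at the blot. We have the CSP promoter, the CSP coding sequence and the 3′ UTR. A double crossover replaces whatever lies between the homology arms, so using the promoter and 3′ UTR swaps the coding sequence for GFP-luciferase. The gene is single-copy, the parasite is haploid in blood and the line is cloned, so as described we have a CSP knockout. It will still grow in mice and form ookinetes, because CSP only becomes essential when oocysts make sporozoites.

We might worry that an extra CSP promoter disturbs the native gene, but this design leaves neither an extra promoter nor a native coding sequence. The blot would be blank whatever normal ookinetes contain. Our controls would miss this, since the sporozoites are wild type and the loading control only shows that protein was loaded. Luminescence at 100 times background shows reporter expression in the culture, which does not measure CSP protein.

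We should therefore report no CSP abundance for P. berghei ookinetes from this experiment, not even "below 1% of sporozoite levels". We should confirm the replacement by PCR, then blot counted, purified wild-type ookinetes against the same sporozoite series, using the reporter line as a negative control.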